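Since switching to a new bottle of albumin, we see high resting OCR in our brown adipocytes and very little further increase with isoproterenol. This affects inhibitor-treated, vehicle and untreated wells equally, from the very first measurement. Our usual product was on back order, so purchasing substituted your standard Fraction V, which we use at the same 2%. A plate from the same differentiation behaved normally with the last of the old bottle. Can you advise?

The substitute albumin is very likely responsible. Standard Fraction V carries bound fatty acids, and your usual product was probably fatty acid free, which the old label should confirm. Fatty acids both fuel respiration and activate UCP1, so the cells are already partly uncoupled at rest and isoproterenol has little left to add.

The fix is to return to a fatty acid free grade at the same 2%, from any supplier with stock. Remake all media and injection solutions containing the substitute, and adjust the pH to 7.4 at 37 °C after adding the albumin.

To confirm, compare the two grades on one plate, each with and without isoproterenol. The fatty acid free wells should recover their low baseline and normal response. Finish with FCCP to check respiratory headroom, bearing in mind that albumin binds it, so you will need more than in albumin-free medium.

If you cannot get a replacement promptly, you can defat the Fraction V with activated charcoal at about pH 3, then filter and neutralize it. Simply using less is unreliable because the ratio of fatty acid to albumin stays the same.

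I would repeat the affected inhibitor experiments, since there was too little response to measure inhibition. Once a lot works, reserve several bottles and mark the item as "no substitutions" with purchasing.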